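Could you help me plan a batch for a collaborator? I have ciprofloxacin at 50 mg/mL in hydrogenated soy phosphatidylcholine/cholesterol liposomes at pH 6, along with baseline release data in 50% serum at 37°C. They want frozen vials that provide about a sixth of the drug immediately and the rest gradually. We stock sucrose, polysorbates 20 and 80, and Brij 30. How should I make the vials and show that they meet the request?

Most people would take a surfactant that works in liquid, often polysorbate 80, and trust sucrose to protect it in the freezer. However, polysorbate 80 agglomerates these liposomes despite sucrose. Polysorbate 20 and Brij 30 are compatible, for unknown reasons, so never substitute without a test freeze. Both mainly set the burst. Freezing crystallizes the remaining drug and cuts its release rate roughly in half, which suits your request.

1. Dilute to 12.5 mg/mL drug with 90 mg/mL sucrose. Check that sucrose to lipid is about 4:1 by weight, since 2:1 invites clouding.
2. Pilot polysorbate 20 at 0.05%, 0.1%, and 0.2%. Expect bursts near a tenth, a sixth, and a third, making 0.1% your likely choice. Brij 30 at 0.05–0.3% is a fallback, though it enlarges vesicles.
3. Set up unfrozen and surfactant-free frozen controls.
4. Mix, wait thirty minutes, and freeze 1 mL aliquots in liquid nitrogen. Freezing at −50°C works but can make leakage greater and less consistent.
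5. Thaw at room temperature and vortex. Examine immediately and thirty minutes later, rejecting anything with sediment or deepening haze. Size growth alone may reflect crystals stretching the vesicles, which cryo-electron microscopy can confirm.
6. Assay promptly, because leaked drug can crystallize outside the vesicles within a day at pH 6. Select the concentration by free drug after thawing, since most leakage happens during freeze-thaw.
7. From percent free drug at zero and thirty minutes in serum, calculate 100 × (R30 − R0)/(100 − R0). Expect around a fifth of the trapped drug to escape, against nearly half without freezing.
8. Overlay your curve on B + (1 − B/100) × F(t), where B is percent burst and F(t) is percent release from the surfactant-free frozen control. Agreement suggests that only the burst changed.

These expectations rest on limited in vitro work, so replicate your pilot before shipping.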